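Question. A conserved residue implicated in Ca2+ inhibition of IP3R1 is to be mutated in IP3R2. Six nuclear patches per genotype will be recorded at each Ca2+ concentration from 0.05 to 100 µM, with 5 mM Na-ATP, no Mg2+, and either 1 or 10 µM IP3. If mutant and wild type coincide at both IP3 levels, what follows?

Answer. The two tests share a modulator fixed far above its physiological level. Flooding one control on a protein can obscure damage to another, and varying a third may simply reproduce the blind spot.

Both series here have very high free ATP, so concluding that type 2 doesn't use this residue risks a false negative. All that follows is that no defect is detectable in these solutions.

In IP3R1, 5 mM Mg-free ATP can wholly mask impaired inhibition at either IP3 level, although it is visible at 100 µM ATP. Masking in IP3R2 is plausible but unproven. Since subtypes differ in ATP affinity, measure the type 2 EC50 and compare genotypes near it. Remeasure free Ca2+, extend the series to at least 300 µM, and treat the 5 mM curves as the secondary comparison.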